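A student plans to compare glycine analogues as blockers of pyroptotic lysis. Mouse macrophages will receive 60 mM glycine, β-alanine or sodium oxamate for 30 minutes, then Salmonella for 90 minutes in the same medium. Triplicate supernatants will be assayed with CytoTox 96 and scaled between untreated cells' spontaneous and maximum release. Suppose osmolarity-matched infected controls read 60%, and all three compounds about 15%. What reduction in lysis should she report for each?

She can report about 75% less lysis for glycine and β-alanine, but no figure for oxamate from this assay.

The fall from 60% to 15% is 45 percentage points, or three quarters of the control value. That represents protection only if released lactate dehydrogenase (LDH), which CytoTox 96 measures, works equally well in every sample. Glycine and β-alanine are not meaningful LDH inhibitors, and the matched controls account for osmotic protection.

Oxamate, however, is a pyruvate analogue and a classic LDH inhibitor. It stays in the supernatant, so roughly 30 mM remains after mixing with an equal volume of reagent, enough to inhibit the enzyme substantially. The maximum-release standard contains no oxamate and cannot correct for this. Cells could therefore burst as often as the controls and still read 15%.

She should add each compound at 60 mM to untreated-cell lysate and compare the signal with lysate alone. To find out whether oxamate also protects, she can blot the supernatants for released LDH protein, which does not depend on its activity.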